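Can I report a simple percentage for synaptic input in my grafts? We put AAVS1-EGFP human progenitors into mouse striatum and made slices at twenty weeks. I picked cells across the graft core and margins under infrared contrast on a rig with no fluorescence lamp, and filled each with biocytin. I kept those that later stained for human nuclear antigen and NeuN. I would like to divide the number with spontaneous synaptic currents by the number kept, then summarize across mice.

Data like these come from two selections: which cells get a pipette, and which recordings are later accepted as graft neurons. Trouble arises when either depends on a fluorescent reporter. Expression can be lost during neuronal differentiation, even from AAVS1, and choosing green cells may then leave out more mature, connected neurons.

You chose cells under infrared contrast and accepted them by antibody staining for human and neuronal markers. A neuron had the same chance of entering your dataset whether or not it expressed EGFP. Your simple percentage is therefore appropriate, and you can proceed in the ordinary way.

1. Apply the same recording quality criteria to every cell, including limits on access resistance and baseline stability.

2. Keep the filled cells confirmed as human neurons, as you have done. State how many recordings were excluded and why.

3. Analyze an equal length of recording from each cell at the same holding potential. Use one detection threshold and one rule for calling a cell positive.

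4. For each mouse, divide the number of confirmed neurons with synaptic currents by the total number of confirmed neurons analyzed.

5. Plot those proportions and give their mean with a confidence interval, treating the mouse as the independent unit. If cell counts differ greatly among animals, a binomial mixed model with mouse as a random effect is a reasonable alternative.

6. Describe how cells were selected and where they lay, so readers can see that both the core and the margins were sampled.

You can call the result the proportion of recorded human neurons receiving spontaneous synaptic input at twenty weeks. There is no need to measure reporter visibility or adjust the percentage for it. Keep the interpretation to input in general, since these currents could come from either mouse neurons or other grafted cells.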